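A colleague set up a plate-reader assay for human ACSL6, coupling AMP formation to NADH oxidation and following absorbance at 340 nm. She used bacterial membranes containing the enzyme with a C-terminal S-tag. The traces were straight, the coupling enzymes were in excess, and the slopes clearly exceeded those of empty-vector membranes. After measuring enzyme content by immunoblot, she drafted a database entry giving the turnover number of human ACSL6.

Hold the entry until she has tested an enzyme with its native C-terminus. A short tag at that end can cut ACSL6 turnover roughly tenfold relative to an N-terminal tag while still giving clean traces on any instrument. She should put His6 at the N-terminus, stop translation after the last native residue, and assay this beside the existing and untagged versions. For each, divide the background-subtracted rate by the amount measured with one anti-ACSL6 antibody. Laboratories report mixed results, so this comparison is her check. If the versions disagree, she should submit the untagged value.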